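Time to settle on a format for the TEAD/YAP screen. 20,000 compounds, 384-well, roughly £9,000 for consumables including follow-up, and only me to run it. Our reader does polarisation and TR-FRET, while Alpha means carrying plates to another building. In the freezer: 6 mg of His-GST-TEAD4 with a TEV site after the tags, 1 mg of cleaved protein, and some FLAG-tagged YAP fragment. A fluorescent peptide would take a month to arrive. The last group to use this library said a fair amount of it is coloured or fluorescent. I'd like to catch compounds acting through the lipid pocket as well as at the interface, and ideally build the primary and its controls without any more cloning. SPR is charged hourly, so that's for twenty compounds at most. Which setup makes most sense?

Use TR-FRET with His-GST-TEAD4 and FLAG-YAP. It runs on your own reader, needs no cloning, and copes with fluorescent compounds better than polarisation does.

1. Pair a terbium anti-GST donor with a red anti-FLAG acceptor. Cross-titrate the proteins from 1 to 100 nM in HEPES with 150 mM NaCl, 0.01% Tween-20 and 0.05% fatty-acid-free BSA, choosing the lowest concentrations giving Z′ above 0.5.
2. Buy a little anti-His carrying the same acceptor. Cut some of your fusion with TEV, recover the His-GST on glutathione resin, and check on a gel that no TEAD4 or uncut fusion remains. With the anti-GST donor, this gives you an interference control. Match its signal to the primary. It won't catch disruption of FLAG detection, which the binding tests below should weed out.
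3. Screen once at 10 to 20 µM in 10 to 15 µL, about 63 plates, at eight to ten a day. Preincubate compounds with TEAD4 for an hour to help slow pocket binders. Get quotes, aiming for £5,000 here and £4,000 for follow-up.
4. Retest hits alongside the interference control, inspect both raw channels for quenching, and run dose responses on survivors. Don't substitute intact His-GST-TEAD4 as the control, since real binders might lower its signal too, possibly by changing how the molecules associate. If you run both, match their concentrations and keep hits that spare His-GST for the binding tests.
5. Use the cleaved TEAD4 for thermal shifts, at about 2 µg per well, and SPR on the best twenty. Competition with the thiol probe CPM for the pocket cysteine helps assign the site, though it needs compound-only fluorescence controls.

The main limitation is that many lipid-pocket binders barely affect YAP binding in vitro, and bacterially expressed TEAD is often already partly acylated. Before committing, check the intact mass and test a pocket ligand that disrupts YAP binding, such as GNE-7883, alongside an interface blocker such as IAG933. If only the interface blocker works, try longer preincubation or deacylation with neutral hydroxylamine. Finding pocket binders that leave YAP attached would take a separate screen, for which CPM is the cheap option.

I'd order the fluorescent peptide now for confirmation by polarisation, since it will arrive by the time you have hits. Alpha is only worth the walk if TR-FRET gives no usable window.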